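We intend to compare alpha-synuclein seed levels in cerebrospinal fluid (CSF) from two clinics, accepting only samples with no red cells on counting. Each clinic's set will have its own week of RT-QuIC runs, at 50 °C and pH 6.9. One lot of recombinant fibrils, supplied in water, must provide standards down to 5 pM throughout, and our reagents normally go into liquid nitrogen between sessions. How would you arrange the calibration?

Most people would ask about blood, which lengthens lags, but your cell counts dispose of that. I would look at how one reference gets carried from the first group to the second. If its potency drifts on the way, every result calculated from it moves in the opposite direction, and the drift passes for a difference between groups.

Suppose you made a water series for the first clinic and froze it for the second. A single thaw can leave such fibrils seeding markedly faster, particularly at the bottom of the range, and five increase the effect. Fragmentation is suspected but unconfirmed. The second clinic's patients would then seem to carry less seed. If a tenfold dilution adds four hours of lag, for example, standards running two hours early make samples read about threefold low.

Split the concentrate into single-use aliquots before freezing it, and prepare each plate's series from a new one. Use the same pool of seed-negative CSF as diluent in both weeks. This resembles your samples, and fibrils diluted in CSF show no obvious shift even after five cycles.

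A pool will conceal differences between people, however, and laboratories disagree on whether CSF promotes or suppresses seeding. Measure the direction and spread by adding one dose to several individual donors' negative CSF, next to a fresh water dilution. Report that spread with the clinic comparison, and describe the quantities as approximate.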